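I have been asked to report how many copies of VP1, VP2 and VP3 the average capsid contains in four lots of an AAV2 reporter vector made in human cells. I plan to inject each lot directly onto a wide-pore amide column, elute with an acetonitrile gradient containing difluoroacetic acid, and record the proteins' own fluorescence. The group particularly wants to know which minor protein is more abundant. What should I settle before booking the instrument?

My first instinct is to set the oven to 60 °C, as most people would for intact proteins. Here that makes VP1 run into VP2, and the integrator assigns part of VP1's area to its neighbour. The VP1:VP2 ratio falls to about half its value at 25 °C, so I could name the wrong protein as more abundant while looking at three visible peaks and tight replicates.

At 25 °C the pair elutes later and separates almost to baseline. Perhaps the proteins partition more strongly into the water-rich layer on the packing, or perhaps they change shape, and I have no reason to prefer either account.

I should see VP3, a small extra peak, VP1 and VP2, in that order. Dividing each area by the total of all four and multiplying by 60 gives copies per capsid, which I must call apparent because I have no calibration. Deconvoluted intact mass spectrometry can confirm the ranking, since it preserves that despite overlap.

I will run all four lots at 25 °C.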